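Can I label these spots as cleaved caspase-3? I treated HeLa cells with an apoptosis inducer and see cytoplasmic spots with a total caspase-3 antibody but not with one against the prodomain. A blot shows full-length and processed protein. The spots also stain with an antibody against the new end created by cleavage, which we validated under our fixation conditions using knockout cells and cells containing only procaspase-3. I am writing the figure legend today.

A hasty legend would get the evidence wrong by citing the missing prodomain signal as proof of cleavage. In fixed cells, a precursor can go unstained because its shape or a bound partner covers the epitope. When an assignment rests only on one antibody binding and another failing to bind, you need to stain cells with precursor but no detectable cleaved protein, and withhold the assignment if they show the same mismatch.

Your assignment has direct support, however. The third antibody recognizes an end that exists only after cleavage, and you have established that it ignores the precursor and unrelated proteins in your preparation. Covering up the prodomain would not create that signal.

Go ahead and label the spots as containing cleaved caspase-3. Show the cleavage-specific channel beside the total stain, name that antibody as the basis for the identification, and describe its validation in your methods. You need no further control line for this claim. Keep the word "containing," because some procaspase could share the same spots.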